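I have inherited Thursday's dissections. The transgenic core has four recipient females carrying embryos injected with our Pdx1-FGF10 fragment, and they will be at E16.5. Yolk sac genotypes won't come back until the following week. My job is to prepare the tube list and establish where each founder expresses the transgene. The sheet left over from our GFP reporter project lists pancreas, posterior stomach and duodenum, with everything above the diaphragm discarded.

That sheet assumes the cargo does nothing. FGF10 maintains progenitors, and lung, which responds strongly to it, has a short spell of weak Pdx1 expression early on. Those cells can apparently be kept going by their own transgene. I should anticipate abnormal lungs in about every second founder, although this predicts nothing for our GFP animals.

Since I won't know genotypes, I'll keep every embryo's lungs. Each needs five labels: left, cranial, middle, caudal and accessory. Taking one convenient piece could miss the only affected lobe. I'll photograph them, noting bulk and tip spacing, then divide each between fixative and RNA.

Transgene-specific RT-PCR and in situs at several depths will show whether FGF10 is made there. My negatives will be matching lobes from embryos that genotype as nontransgenic. If lung expression recurs across founders, insertion accidents become a poor explanation.

The evidence for cell maintenance is only staining, so I'll reserve slides for PDX1 and FGF10 together. Normal lung should have no detectable PDX1 by this age.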